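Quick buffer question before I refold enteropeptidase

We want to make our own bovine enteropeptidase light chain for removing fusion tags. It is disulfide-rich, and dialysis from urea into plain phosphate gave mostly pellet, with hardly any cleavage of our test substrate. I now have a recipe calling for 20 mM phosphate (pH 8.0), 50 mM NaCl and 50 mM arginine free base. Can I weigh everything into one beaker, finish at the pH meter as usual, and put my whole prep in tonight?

**Best answer**

Hold back most of the prep. Adjust just the phosphate and salt, then add the arginine (8.71 g/L) and put the acid away. Expect pH 10–10.5. That rise can help suppress aggregation, so your usual final adjustment could undo the benefit.

This is not well established across proteins, so titrate some buffer back to 8 and dialyse a small sample against each version, cold and no longer than necessary. Assay both at the same pH and use whichever returns more total cleavage activity. Avoid the alkaline version if your construct is alkali-sensitive or its pI approaches 10.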